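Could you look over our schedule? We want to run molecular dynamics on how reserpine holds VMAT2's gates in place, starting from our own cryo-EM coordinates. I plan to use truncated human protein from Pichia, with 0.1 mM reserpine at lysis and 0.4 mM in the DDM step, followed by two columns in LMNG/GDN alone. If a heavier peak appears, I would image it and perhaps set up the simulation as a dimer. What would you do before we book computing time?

With this construct, reserpine supplied only during extraction yields a heavy peak of empty VMAT2 attached to Pichia's cytochrome c oxidase. That peak justifies neither a ligand nor a dimer in your simulation.

Collect it, add 100 µM reserpine, and leave it on ice for 2 hours before making grids. It binds at this stage even though there is no proton gradient. Experience varies from lab to lab, so use LC-MS to compare specifically bound drug per transporter in your dosed and undosed aliquots. Build the simulation from the redosed structure once its map shows reserpine.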